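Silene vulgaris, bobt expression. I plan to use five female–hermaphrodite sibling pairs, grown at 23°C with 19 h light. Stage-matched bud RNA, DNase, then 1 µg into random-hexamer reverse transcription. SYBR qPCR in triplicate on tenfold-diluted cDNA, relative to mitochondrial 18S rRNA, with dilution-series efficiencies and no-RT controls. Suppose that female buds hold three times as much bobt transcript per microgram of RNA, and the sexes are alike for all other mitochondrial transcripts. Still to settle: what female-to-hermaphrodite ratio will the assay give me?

SYBR reports any double-stranded product, so let's ask what could contribute besides bobt cDNA. Mitochondrial DNA could, but DNase and the no-RT controls cover that. Because bobt is chimeric, primers lying wholly within a segment shared with another mitochondrial gene could also count that gene's transcripts. An equal background as large as the hermaphrodite bobt signal would turn three into two, and we would see signal even without bobt. Ordinary bobt-specific primers spanning a unique junction avoid this, so we need only confirm their placement.

Could the denominator mislead us? Twice as much mitochondrial 18S in females would shrink our ratio to 1.5, and a difference in that direction or the other could create an effect from nothing. But our premise makes the other mitochondrial transcripts alike, including 18S. Random hexamers copy both RNAs without needing poly(A) tails. The abundant 18S will amplify early, and our dilution series will show whether it is in the linear range.

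We should therefore get a female-to-hermaphrodite ratio of about 3. With near-perfect efficiency, bobt will cross threshold about 1.6 cycles earlier in females while 18S stays level. With no real bobt difference, we would get about 1.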